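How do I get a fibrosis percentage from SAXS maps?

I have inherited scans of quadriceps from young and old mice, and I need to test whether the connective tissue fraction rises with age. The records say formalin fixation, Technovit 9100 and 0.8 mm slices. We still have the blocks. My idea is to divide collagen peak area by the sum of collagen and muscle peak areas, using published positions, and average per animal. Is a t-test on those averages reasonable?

Check that your numerator exists before choosing a test. Technovit 9100 embedding can remove every collagen D-period peak from tissue that is full of collagen. The myofibril (1,0) and (1,1) peaks survive, but at about 1.4 times their published native q. The broadened (1,0) peak can then spill into a third-order collagen window near 0.29 nm⁻¹, so your score could count muscle as fibrosis. Being tougher, or coping better with ethanol alone, does not make collagen's signal safer in resin.

Find the muscle first. Sum sectors perpendicular to the fibres and fit two Gaussians plus background from starts of 0.25 and 0.43 nm⁻¹. If the centres have a ratio near √3, use them to seed loosely bounded pixel fits.

Then sum meridional profiles over obvious fascia or tendon, and look for orders n at q = 2πn/D, with D about 64–67 nm. Do look, because the evidence is scant and mouse tissue may differ. If peaks are present, use orders five and six. If they are absent, abandon the ratio and measure fibrosis with a collagen stain on sections from your blocks. A zero SAXS score would say nothing about ageing.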